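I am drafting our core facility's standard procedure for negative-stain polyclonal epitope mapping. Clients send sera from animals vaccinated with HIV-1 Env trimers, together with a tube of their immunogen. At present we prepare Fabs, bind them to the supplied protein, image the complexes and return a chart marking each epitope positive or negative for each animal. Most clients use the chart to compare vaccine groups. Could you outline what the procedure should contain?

The most important change is to require two trimers and map every animal on both. The immunogen alone can miss antibodies, especially at conserved gp41 sites, so your current chart could suggest that a vaccine failed to elicit something it did elicit.

1. At intake, request the immunogen and a related, stable, native-like trimer the animals never received. Prefer one that retains the client's sites of interest and binds the sera in ELISA. Treat 85% amino acid similarity as a rough guide only.
2. At the bench, split each Fab preparation into one reaction per probe. Each gets 15 µg trimer and 0.5–1 mg Fab overnight, followed by size exclusion.
3. At the microscope, hold conditions constant and collect similar particle counts for all groups.
4. In the chart, give each animal a column per probe, including disassembly, and a column for epitopes seen on either. Call that last column the minimum repertoire. Never drop the immunogen, which may be the only probe to show apex and other gp120 responses.
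5. In the analysis, compare groups in all three columns. Flag differences that disappear with the second probe as possible effects of dominance or detectability.
6. For sera that neutralize another strain, offer mapping on that strain's trimer, with mutant pseudovirus confirmation. Warn that the map may still show only base antibodies.
7. In the report, replace "negative" with "not detected with these probes." Recommend competition or epitope-mutant binding assays for consequential blanks, and a further probe when the last one added sites.

This practice rests on little evidence, and no general miss rate is known. Run repeat immunogen complexes so you can separate probe effects from sampling variation. Clients who need only dominant responses may reasonably use one trimer, and a second adds little if their sera do not cross-react.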